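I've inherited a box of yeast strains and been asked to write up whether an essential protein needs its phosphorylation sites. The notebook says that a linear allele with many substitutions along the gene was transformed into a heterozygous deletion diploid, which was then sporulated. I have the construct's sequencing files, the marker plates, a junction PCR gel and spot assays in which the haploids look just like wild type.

What do I actually know about these haploids? The sequencing files describe the DNA that went in, and the plates and gel tell me where the marker landed. Nothing shows which codons came out. I'm tempted to think that a deleted locus must accept the whole allele, but the other chromosome was there as a template for recombination or repair. Lost substitutions would produce exactly these reassuring spots.

I don't know how often that happens, so I'll sequence the complete gene from haploids of several independent transformants before writing. I'll tick off every substitution, looking hardest near fragment ends and far from the marker, and watch for double peaks. I also need the tetrad records, since a parent whose marked spores died might hold the real mutant.

Any site that came back is simply untested, and I can't call it important. If it keeps coming back, I'll use a centromeric plasmid with the full allele and native promoter, recover deletion haploids carrying it, and sequence again. My control will be wild type on that same vector.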